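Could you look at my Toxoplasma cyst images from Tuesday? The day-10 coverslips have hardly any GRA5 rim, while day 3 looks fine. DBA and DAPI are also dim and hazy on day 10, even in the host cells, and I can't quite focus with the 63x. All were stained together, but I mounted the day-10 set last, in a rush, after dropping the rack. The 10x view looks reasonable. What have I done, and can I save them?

My best bet is that you mounted the day-10 coverslips upside down, with the cells facing the objective. The 63x is then trying to reach cells on the wrong surface, with no proper glass and mountant above them, while the 10x is far more forgiving. Dim, hazy DAPI in the host cells points to mounting or optics, so don't read anything into the GRA5 yet.

First clean the 63x and confirm that day 3 still looks sharp with fresh oil. Then inspect a day-10 slide under slanting light. An exposed monolayer looks matt, and a gentle scratch near the edge with a needle leaves a track in the cells that you can see at 10x. Do this before wiping the coverslip, since wiping would remove them.

If the cells are on top, soften or peel off any sealant and soak the slide in PBS until the coverslip slides free without levering. Hardened mountant may need several hours or overnight at 4°C, in the dark. Rinse gently in several changes of PBS and remount cell side down in fresh mountant. Try one first, as areas that dried out or met the oil and objective may be spoiled, although the rest could be usable.

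If the cells are underneath, look at the edge for two coverslips stuck together, which is easily done after a spill and also defeats a 63x. A thick layer of mountant or a coverslip propped on a glass chip does the same. Soak, separate and remount with about 5 to 10 µl for a 12 mm coverslip. If they focus sharply but remain dim, they may have dried during the rush. Restaining is worth a try, though distorted cells mean repeating that time point.

Once DAPI and DBA are crisp, compare GRA5 with day 3 at identical settings. Remounted samples should be fine for localisation, but use a fresh set for intensity measurements. If the rim is still missing, check your detergent before concluding that GRA5 has moved, since Triton, or even saponin kept in the buffers, can strip it from mature cysts while young ones keep a rim. Stain a fresh day-10 coverslip after a single 10-minute pulse of 0.01% saponin, with no detergent afterwards.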